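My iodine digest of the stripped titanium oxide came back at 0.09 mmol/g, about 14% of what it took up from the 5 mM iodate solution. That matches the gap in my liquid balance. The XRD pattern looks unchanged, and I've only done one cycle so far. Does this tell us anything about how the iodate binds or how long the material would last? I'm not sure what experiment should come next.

It shows that the missing iodine really is on the solid, but says little yet about binding or lifetime. Your figures imply an uptake of about 0.64 mmol/g, with 0.55 released. The remainder could be slow to diffuse out, held on stronger sites, or simply left in pore liquid if the rinse was brief. The digest doesn't identify the iodine species, and unchanged XRD only argues against a substantial change in the crystalline phase.

I'd run five to ten identical cycles next, measuring uptake and release each time and digesting the solid at the end.

- If retained iodine stays near 0.09 mmol/g and recovery approaches 100%, the loss is a one-off, and the working capacity is about 0.55 mmol/g with this feed.
- If it accumulates while uptake falls, regeneration is limiting the lifetime.
- If uptake falls without accumulation, look for lost solid or surface changes.

Neither the 14% nor the 0.09 mmol/g need carry over to real water. On hydrous zirconium oxide, more dilute iodate with sulfate loads less but usually leaves almost no residue, possibly because sulfate blocks the strongest sites. Titanium oxide may differ, so also cycle fresh material at your intended iodate concentration, sulfate level and pH.

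Alongside that, strip a spare portion again overnight with fresh eluent. Further release points to slow or incomplete elution. If little comes off, try a stronger eluent, such as 0.5 M NaOH if you used 0.1 M.

For the binding question, compare uptake at fixed pH in 1, 10 and 100 mM NaCl. Little change would suggest inner-sphere binding, while strong suppression would suggest mainly electrostatic attraction.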